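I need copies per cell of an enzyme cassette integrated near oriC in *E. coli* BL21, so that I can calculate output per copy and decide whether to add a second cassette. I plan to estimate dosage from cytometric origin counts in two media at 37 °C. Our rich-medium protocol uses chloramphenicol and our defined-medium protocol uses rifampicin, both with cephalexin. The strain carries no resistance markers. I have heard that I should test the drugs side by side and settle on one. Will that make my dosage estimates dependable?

Your antibiotic changes along with your medium, and the resulting count becomes the denominator of output per copy. In MG1655 and AS19, chloramphenicol can give about a quarter more chromosomes than rifampicin. Should BL21 do likewise, your rich-medium cassette would look about a fifth less productive from the drug switch alone. Reports from different groups conflict, so measure the gap in your strain.

Settling on one drug removes that mismatch. It does not guarantee the true copy number, and rifampicin's count need not be the more accurate one. I would proceed as follows.

1. Grow three exponential cultures per medium. Take samples for enzyme activity, cell counts and untreated DNA.
2. Split each remainder between 300 µg/ml rifampicin and 200 µg/ml chloramphenicol, including 36 µg/ml cephalexin throughout. Allow at least four hours at 37 °C, bearing in mind that chloramphenicol runout is slower.
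3. Require distinct cytometry peaks and an origin-to-terminus qPCR ratio approaching one. These demonstrate finished replication, but two finished samples can still disagree in count.
4. Compare mean chromosomes per cell within each pair. If the differences fall within replicate variation, either treatment will serve. Otherwise, adopt one that finishes in both media, preferably rifampicin.
5. Multiply the chosen origin estimate by the cassette-to-origin ratio in untreated DNA. That ratio should be near one for an insertion close to oriC.
6. Verify the dosage independently, for example by digital PCR of the cassette from a known number of untreated cells, corrected for DNA recovery. Resolve any discrepancy large enough to alter your engineering choice.

Finally, divide activity per cell by the verified copies per cell, and record the runout drug with the calculation. Hold off on building the second cassette until you have those figures for both media.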